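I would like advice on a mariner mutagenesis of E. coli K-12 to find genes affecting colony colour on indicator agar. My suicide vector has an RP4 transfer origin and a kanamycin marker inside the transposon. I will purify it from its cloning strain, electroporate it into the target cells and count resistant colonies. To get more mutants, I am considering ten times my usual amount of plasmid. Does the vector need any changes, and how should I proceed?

Your vector can stay as it is. Delivery becomes a concern with these vectors when live RP4 donors are used in excess. Their transfer machinery harms E. coli recipients that lack entry exclusion, and putting trbK inside the transposon then improves yield. You are electroporating purified DNA, so there are no donors and nothing for trbK to exclude. The transfer origin does nothing on its own.

Use a normal electroporation workflow.

1. Desalt the plasmid and dissolve it in water. Concentrate it enough that the larger dose fits in a microlitre or two, because carried-over salt causes arcing.
2. Grow the target strain to an OD600 of about 0.5. Chill it, wash it three times in ice-cold 10% glycerol and concentrate it a few hundredfold.
3. Prepare 50 µL aliquots for your usual DNA dose, the tenfold dose and a control without DNA. Give another aliquot a known amount of a replicating plasmid to measure competence.
4. Pulse each in a chilled 1 mm cuvette at 1.8 kV, 25 µF and 200 ohms.
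5. Immediately add 1 mL of SOC and shake for an hour at 37°C. Avoid a long recovery, which multiplies siblings.
6. Plate dilutions on kanamycin, using the appropriate antibiotic for the competence control. The plates from cells without DNA should stay clear.
7. Calculate mutants per pulse by multiplying the colony count by the dilution factor and by the recovery volume divided by the plated volume.
8. Check several colonies for loss of the vector backbone, and map some insertions to confirm that they differ.

Expect far fewer colonies than the replicating plasmid gives, since your vector must transpose to leave a resistant clone. Choose the DNA dose that gives the most mutants without arcing, and pool independent pulses until you have enough for the screen.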